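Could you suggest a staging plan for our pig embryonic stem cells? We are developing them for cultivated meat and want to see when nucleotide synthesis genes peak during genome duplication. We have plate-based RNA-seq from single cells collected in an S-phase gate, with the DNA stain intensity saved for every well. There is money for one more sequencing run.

Most people would start with Seurat's CellCycleScoring, but it assigns G1 whenever both scores are negative. Its human tumor markers can leave most S-phase stem cells labeled G1, with early cells called S and late cells called G2/M. Evidence for pigs is lacking, so compare the labels with your saved intensities and trust the intensities.

Spend the remaining run on your own markers, since these transfer poorly. Separate chromatin from RNA in individual S-phase cells and G1 controls using carboxylic acid magnetic beads. Sequence full-length RNA and about four million amplified DNA reads per cell. Correct 40–80 kb bin counts against G1 and call replication with a two-state hidden Markov model.

Calculate the percentage of bins replicated, excluding X, abnormal chromosomes and blacklisted regions, and retain cells at 10–90%. Fit log expression against it with generalized additive models, requiring a false discovery rate below 0.05 and at least 1 TPM in at least 20% of cells. Check that a diffusion map of those genes follows replication and shows rising Plk1 in your first dataset.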